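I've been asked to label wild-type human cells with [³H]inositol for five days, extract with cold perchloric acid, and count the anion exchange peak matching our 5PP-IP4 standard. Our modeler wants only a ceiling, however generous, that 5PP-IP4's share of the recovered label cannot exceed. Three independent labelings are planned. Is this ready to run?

I'd be giving one name to everything at one position in a mixture of close relatives. Compounds that migrate together get added together, so the expected one looks more plentiful than it is. That could well happen here. Removing all IP6 kinases can eliminate much of this peak, but leaves a remnant that appears to be something else.

For that to mislead us, though, our claim would have to be one that extra counts could make false. A ceiling isn't. Whether 5PP-IP4 supplies all of the peak or a little of it, it can't supply more than the whole.

So the plan can go ahead without a knockout. I'll integrate the peak, divide by total recovered counts, and send the modeler the upper limit with its spread across the three labelings.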